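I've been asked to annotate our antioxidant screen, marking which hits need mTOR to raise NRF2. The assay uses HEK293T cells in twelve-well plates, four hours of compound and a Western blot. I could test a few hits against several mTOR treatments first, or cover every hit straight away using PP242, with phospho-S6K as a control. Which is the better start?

The second route defines a pathway's contribution as whatever one drug removes. If that drug also disturbs something else feeding the signal, I'll book both effects to one account. Neurophysiologists meet this when blockers of one calcium channel type also shrink the voltage spike that opens other types, probably exaggerating their target's share.

For me, any extra action of PP242 that lowers NRF2 would earn a hit a false "needs mTOR" label. Losing phospho-S6K would only tell me that mTORC1 was inhibited.

PP242 can indeed block induction in these cells when Torin1, rapamycin and starvation don't, probably through another target. NRF2 being short-lived is no proof that it needs mTORC1. Reports are mixed, so I'll check, taking the first route. I'll run all four treatments against vehicle, with and without each hit, using 250 nM Torin1, 100 nM rapamycin and enough PP242 to match Torin1 on phospho-S6K and phospho-4E-BP1. Only hits blocked by both PP242 and Torin1 go forward for genetic confirmation.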